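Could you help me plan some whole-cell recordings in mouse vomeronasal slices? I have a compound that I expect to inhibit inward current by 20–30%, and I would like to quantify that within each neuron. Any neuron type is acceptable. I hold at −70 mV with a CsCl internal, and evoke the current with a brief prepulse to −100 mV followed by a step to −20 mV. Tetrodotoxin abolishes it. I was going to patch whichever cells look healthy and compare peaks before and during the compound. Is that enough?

Yes, that design suits your experiment. Cell and stimulus selection become critical when you measure partial block of a chemically evoked sensory current. Diluted urine gives only a few picoamperes, so one then screens for the uncommon apical cells that give around 500 pA to 10 nM estradiol disulfate (E1050). Your current is evoked by a voltage step and abolished by tetrodotoxin, so it is a voltage-gated sodium current. It is normally hundreds of picoamperes or more, whichever ligand the neuron detects, and steroid screening would gain you nothing.

1. Patch healthy neurons as you intended. Allow a few minutes for the internal solution to equilibrate, and match vehicle across all bath solutions.

2. Measure and compensate series resistance. Reject cells with delayed or notched currents that indicate poor voltage control, and decide beforehand how much change in access you will tolerate.

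3. Subtract leak and capacitive currents, using the same procedure in every condition.

4. Repeat your step at a fixed interval in vehicle until the peak is steady. Use these sweeps to estimate rundown and the trial-to-trial coefficient of variation (CV).

5. Choose the number of sweeps per condition, n. The standard error of a small block is roughly CV × √(2/n), and it should be below about 0.07 to resolve 20%.

6. Apply the compound until the effect levels off. Keep the prepulse and stimulation rate unchanged, because sodium channel block often depends on voltage and use.

7. Calculate 1 − I(compound)/I(control) from the mean peaks in each cell.

8. Wash out and check recovery. Run some cells with vehicle alone for the same duration, so that drift is not mistaken for inhibition.

Finally, summarize the values across cells from several mice, and report the voltage protocol alongside the percentage block.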